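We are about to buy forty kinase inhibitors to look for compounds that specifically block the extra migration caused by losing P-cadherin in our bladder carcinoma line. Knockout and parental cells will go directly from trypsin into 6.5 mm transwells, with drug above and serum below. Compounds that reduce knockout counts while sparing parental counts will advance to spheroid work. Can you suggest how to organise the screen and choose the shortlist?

Secure the untreated difference before ordering anything. Straight out of trypsin, your parental cells have no junctions either, so you could be screening two populations of loose cells and discarding selective compounds for inhibiting both.

Plate about 40,000 washed cells per insert so they touch. Leave them for 12 hours with both chambers free of serum, insulin and IGF1. Then add drug gently and shift the inserts onto 10% serum. Dosing at this stage lets junctions assemble first. Fix a spare at the shift to measure early crossing, and the others 6–24 hours later, according to the line's speed.

Calculate knockout divided by parental counts for vehicle and each drug within every run. Shortlist compounds that pull an elevated ratio towards one while preserving viability and parental migration.

I am extrapolating from NECTIN1 in melanoma, so first confirm P-cadherin at parental cell borders after settling. Also compare both genotypes crowded and sparse, settled and freshly plated, with starvation time matched. Contact-dependent restraint should fade in the sparse and fresh conditions.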